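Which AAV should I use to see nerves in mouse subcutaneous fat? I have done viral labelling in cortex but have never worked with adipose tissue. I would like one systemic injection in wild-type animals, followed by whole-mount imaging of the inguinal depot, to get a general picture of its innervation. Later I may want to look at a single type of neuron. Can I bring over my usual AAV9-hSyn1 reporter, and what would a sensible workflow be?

I would change the promoter to EF1α. That matters more than anything you do at the microscope.

hSyn1 gives tidy images in this tissue, but it tends to remove most of the axonal signal along with the adipocyte signal. The few fibres left can be negative for both tyrosine hydroxylase (TH) and CGRP, so you lose two major populations. Boosting with anti-GFP won't bring them back. Most of the nerves do express synapsin 1, and the mismatch remains unexplained. CAG reaches both populations but buries them in glowing adipocytes, whereas EF1α reaches both with less clutter.

Here is the workflow.

1. Deliver 1e12 vector genomes of an AAV9-EF1α reporter per mouse by retro-orbital injection. Include saline-injected animals so that you can recognise autofluorescence.
2. Collect the depots after four weeks, and immunostain whole mounts for the reporter, TH and CGRP.
3. For each marker, divide the amount of axon positive for both marker and reporter by the total positive for that marker. Do this separately for bundles, vessels and parenchyma.
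4. If one class is absent, rethink the promoter or capsid. PHP.S and AAVrg also reach both. By the systemic route, AAV1 and AAV5 label very little, MaCPNS1 is confined to large bundles, and MaCPNS2 misses TH fibres.
5. Take measurements away from labelled cells, and don't assume that every TH fibre is sympathetic.
6. For a single neuron type, keep the ubiquitous promoter and use a Cre-dependent cassette in a driver line, such as Nav1.8-Cre for sensory fibres. About 3e11 vector genomes of PHP.S injected into the depot limits spread, although you should expect only around 30% coverage. Look for adipocyte leak in Cre-negative controls.

These rankings are rough, and not every lab sees the same thing, so run step 3 on a pilot first. They may also differ elsewhere, as hSyn1 has reportedly worked in brown fat.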